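When is a standard stock less neutral than its label? The fly line 109-30-Gal4 is used to switch on genes in ovarian stem cells, but its insertion also damages the gene sickie. Cross it to a lethal sickie allele, and essentially no adults carry both. A stock chosen for one property brings others into every experiment.

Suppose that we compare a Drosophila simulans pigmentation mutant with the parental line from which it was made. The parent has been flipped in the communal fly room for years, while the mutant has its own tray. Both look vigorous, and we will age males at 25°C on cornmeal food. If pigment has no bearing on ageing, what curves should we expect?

Our supposedly neutral stock is the parent, and whatever it harbours will set the baseline. The curves should overlap only if both lines are equally healthy. In D. melanogaster, symptomless Nora virus is common and probably shortens life, so an infected control can give a mutant a false 30–60% advantage. In simulans, that is a suspicion to test. Unlike an insertion, this burden can be washed off eggs and caught again.

1. Screen both lines by RT-qPCR at three weeks or older, including a positive control.
2. If either is positive, treat embryos of both with 3% bleach for three minutes and rinse twice, piloting their tolerance first.
3. Restore bacteria from fresh food, avoiding untested flies' feces.
4. Handle cleaned lines apart, and retest their descendants and each aged cohort.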